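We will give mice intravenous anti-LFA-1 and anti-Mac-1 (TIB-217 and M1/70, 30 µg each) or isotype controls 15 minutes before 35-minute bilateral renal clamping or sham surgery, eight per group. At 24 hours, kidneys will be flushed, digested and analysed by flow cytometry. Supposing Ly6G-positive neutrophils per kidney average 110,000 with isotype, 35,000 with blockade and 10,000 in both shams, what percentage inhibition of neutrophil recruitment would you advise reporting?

Recruitment is the increase above sham, so the 10,000 neutrophils present without ischaemia should be subtracted from both groups. Injury then adds 100,000 cells per kidney with isotype and 25,000 with blockade.

If that comparison proved misleading despite satisfactory controls, the unseen step would most plausibly be in the blood. Antibody-coated neutrophils might be cleared, reducing the supply to the kidney, and a non-binding isotype would not reproduce this. Assuming recruitment scales roughly with supply, circulating numbers would have to fall by about three quarters for much of the recruitment period to explain the result. That is unlikely with 30 µg doses of these function-blocking antibodies. Interfering with beta-2 integrins generally leaves blood neutrophils unchanged or raised, and surgery mobilises more from the marrow. The identical sham counts also give no hint of depletion, although flushed kidneys are only an indirect guide. A blood count could document this, but the calculation need not wait for one.

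Another possibility is that bound antibody hides neutrophils from the cytometer, since injected M1/70 can block staining of CD11b. This would matter if the gate required CD11b positivity, but the cells here are identified by Ly6G, which neither antibody masks. Provided no CD11b gate is placed upstream, the loss should be negligible.

The figure to report is 75% inhibition of ischaemia-induced neutrophil recruitment at 24 hours, calculated as 100 × [1 − (35,000 − 10,000)/(110,000 − 10,000)]. It should be described as the sham-corrected effect of combined LFA-1 and Mac-1 blockade and accompanied by the four group means. The uncorrected value of 68% describes the reduction in total kidney neutrophils.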